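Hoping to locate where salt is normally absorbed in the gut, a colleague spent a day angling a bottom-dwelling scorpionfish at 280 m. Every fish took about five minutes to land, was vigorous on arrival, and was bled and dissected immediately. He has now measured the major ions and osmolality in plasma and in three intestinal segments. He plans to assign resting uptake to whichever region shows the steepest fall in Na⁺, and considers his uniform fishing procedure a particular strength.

A fall in Na⁺ could have arisen on the line. Pulling a fish rapidly upward probably pushes seawater into the front of its intestine, adding NaCl and diluting Mg²⁺ there. Uniform fishing would give every animal a similar error, so tight replicates offer no protection.

He should first compare anterior fluid with each fish's own plasma. Resting osmolalities are nearly equal, and a gut excess approaching 100 mOsm/kg, alongside high Na⁺ and low Mg²⁺, points to seawater entry. Either way, his present data should be labelled post-capture.

His actual question needs recovered fish. He should put most of a new catch straight into aerated seawater at seabed temperature and dissect the remainder aboard for comparison. Sampling should be spread over roughly nine days to seven weeks to verify a plateau, as no minimum is established. Each sampling should follow at least four days without food or handling. He should process both groups alike and test group, segment and their interaction, allowing for repeated samples per fish. If the gradient disappears, he cannot claim it as resting uptake, although an effect of pressure remains possible.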